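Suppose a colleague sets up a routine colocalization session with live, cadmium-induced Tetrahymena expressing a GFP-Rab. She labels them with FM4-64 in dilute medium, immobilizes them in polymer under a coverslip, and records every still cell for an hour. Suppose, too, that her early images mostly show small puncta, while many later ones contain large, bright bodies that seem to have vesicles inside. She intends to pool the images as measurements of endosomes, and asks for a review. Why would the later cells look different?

Her images fit a known behavior of this preparation. Live Tetrahymena mounted in polymer can develop apparent multivesicular phagosomes that concentrate FM4-64. They appear in more cells as time passes, most evidently in polyethylene oxide, although the evidence is only qualitative. Why they form is unresolved. Stress is one possibility, and ordinary feeding on polymer and labeled membrane is another.

Pooling is premature, because these bodies reduce the dye's fractional overlap if they lack the Rab and can inflate it if they carry it.

She also needs to separate time on the slide from time since labeling. She should mount half of a labeled culture, leave half swimming, and score 30–50 cells each on the original slide and a fresh one at about 10, 30 and 60 minutes. Equal frequencies would call for unlabeled, uninduced and polymer-free controls. A rise confined to the original slide would implicate mounting.

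In that event, choosing cells with few or none is workable, but it is not known to improve accuracy and could remove real biology. She should first try shorter-lived slides, checking the dye channel and noting slide age throughout.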